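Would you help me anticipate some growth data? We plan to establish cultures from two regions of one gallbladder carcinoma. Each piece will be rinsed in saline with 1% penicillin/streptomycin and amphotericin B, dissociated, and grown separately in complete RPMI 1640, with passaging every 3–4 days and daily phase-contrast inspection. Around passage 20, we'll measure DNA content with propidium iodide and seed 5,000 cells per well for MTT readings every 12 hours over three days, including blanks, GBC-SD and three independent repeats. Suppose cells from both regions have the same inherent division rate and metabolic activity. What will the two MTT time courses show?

MTT signal depends on the number of viable cells and how much dye each reduces. With equal seeding, division rate and metabolic activity, the curves can separate only if something acts differently on the two cultures.

Mycoplasma is one candidate. It would survive the antibiotic rinse, escape phase-contrast inspection, and could alter both growth and dye reduction. To create a regional difference, however, it would have to infect one culture, or affect one substantially more than the other. These cultures share a patient, reagents and handling, so both are most likely to be clean, and contamination from a common source would tend to shift both. One-sided infection is possible and merits a routine PCR test, but it is not the expected outcome.

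The reagents have side effects of their own. Amphotericin B can disturb mammalian membranes, and dissociation damages surface proteins, but both pieces receive the same initial treatment some twenty passages before measurement. Propidium iodide is used on a separate sample, while medium colour and cell-free MTT reduction are covered by the blanks. Unequal attachment after seeding could produce a small offset, which would largely disappear on normalising to the first reading.

Crowding and medium depletion could flatten the last points. With a rough doubling time of one to two days, 5,000 cells would become about 14,000 to 40,000, with the upper end approaching confluence in a 96-well plate. Any flattening should nevertheless be shared.

The two time courses should therefore overlap within experimental scatter, showing a short lag, a roughly exponential rise and perhaps some slowing by 72 hours. Their calculated doubling times should be essentially the same, while GBC-SD follows its own curve.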